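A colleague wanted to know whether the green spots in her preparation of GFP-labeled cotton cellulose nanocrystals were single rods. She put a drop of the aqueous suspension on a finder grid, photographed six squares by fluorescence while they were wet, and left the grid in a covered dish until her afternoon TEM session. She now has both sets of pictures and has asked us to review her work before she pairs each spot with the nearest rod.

Those pairings would be unreliable. As water evaporates, crystals shift and clump, so the nearest rod may not have produced the spot. Drying first would sacrifice much of the GFP signal. She should start again, mixing her suspension with an equal mass of 2% gelatin, warming it at 45 °C for 15 minutes, and cooling it before application and blotting. The resulting 1% gelatin holds the rods apart and in position, preserves their brightness, and leaves them visible in TEM. She can then record fluorescence promptly, dry the grid, and confirm that neighboring spots match in TEM.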